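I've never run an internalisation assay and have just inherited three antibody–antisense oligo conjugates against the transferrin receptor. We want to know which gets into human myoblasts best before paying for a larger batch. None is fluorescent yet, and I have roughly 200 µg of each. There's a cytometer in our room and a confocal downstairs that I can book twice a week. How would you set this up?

I'd rank them by flow using a Fab secondary carrying a pH-sensitive dye such as pHrodo. It brightens in acidic compartments, needs only micrograms of conjugate and avoids receptor crosslinking.

1. Check that the Fab recognises all three antibodies' species and format. Compare surface binding on ice with an ordinary fluorescent secondary.
2. Seed about 20,000 myoblasts per well in 48-well plates the day before, keeping them subconfluent to avoid differentiation.
3. Premix conjugate and Fab as directed, typically at a 1:3 molar ratio. Test 1, 10 and 30 nM in duplicate for 1, 4 and 24 hours. At 150 µL per well, this uses under 10 µg of each.
4. Include untreated cells, Fab alone, an isotype and a one-hour control on ice. Phosphorothioate oligos can bind cells themselves, which a bare isotype misses. If yours have that backbone, check whether this matters in myoblasts by pretreating extra wells with 5 µM unrelated phosphorothioate oligo for 15 minutes and looking for reduced signal.
5. Wash, detach and read promptly with a viability dye. Compare background-subtracted medians across three separate days.
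6. Use one confocal session to confirm intracellular puncta in live cells.

If the Fab binds them unequally, label about 50 µg of each with Alexa Fluor 488, quench surface signal with anti-dye antibody, and correct for labelling degree.

Before ordering, test the unlabelled conjugates for knockdown or splice correction at about 72 hours, with free and transfected oligo as controls. Most internalised oligo stays trapped in endosomes, so choose on activity if the rankings disagree.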